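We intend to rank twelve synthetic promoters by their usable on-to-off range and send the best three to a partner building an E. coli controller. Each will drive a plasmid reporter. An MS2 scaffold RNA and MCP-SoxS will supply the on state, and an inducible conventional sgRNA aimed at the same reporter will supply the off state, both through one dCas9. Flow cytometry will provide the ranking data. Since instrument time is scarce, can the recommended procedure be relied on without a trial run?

When a conventional sgRNA and an MS2 scaffold RNA share dCas9 and target one reporter, activation is very weak even before the sgRNA is induced. Inducing such an sgRNA also strongly lowers activation when it has no target. The proposed ranking would therefore use depressed on states and could discard good promoters.

The procedure will be as follows.

1. We will put the same scaffold on both guides, using b2 with one 3′ MS2 hairpin, and express MCP-SoxS strongly. Matching restores activation and removes the targetless interference.
2. We will place the activation site 81 bases upstream of the transcription start and the repression site downstream of the promoter. A guide in the latter position represses despite recruiting SoxS.
3. We will pair each reporter with a control lacking the repression site.
4. We will measure both with neither guide induced, each alone and both together, subtracting cellular background.
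5. We will flag any pair in which inducing the repressor lowers the control's activation, or in which the full circuit activates much less than the control with the repressor uninduced.
6. For unflagged circuits, we will divide output with only the activator induced by output with both induced, and rank these ratios alongside the absolute levels.

Some of this can be settled without a trial. Matched scaffolds are the right starting design, the positions above are a workable layout, and the controls reveal both failures whatever their cause. We also need not trial a guide shortened by four bases, since it leaves almost no activation of a shared target.

Performance in our hands does need a trial. Results differ between labs, the evidence covers small circuits in one strain, and scaffolded guides cannot be assumed to repress as strongly as conventional ones.

We will therefore pilot one matched circuit and its control, and begin the full ranking once it shows neither failure and adequate repression.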